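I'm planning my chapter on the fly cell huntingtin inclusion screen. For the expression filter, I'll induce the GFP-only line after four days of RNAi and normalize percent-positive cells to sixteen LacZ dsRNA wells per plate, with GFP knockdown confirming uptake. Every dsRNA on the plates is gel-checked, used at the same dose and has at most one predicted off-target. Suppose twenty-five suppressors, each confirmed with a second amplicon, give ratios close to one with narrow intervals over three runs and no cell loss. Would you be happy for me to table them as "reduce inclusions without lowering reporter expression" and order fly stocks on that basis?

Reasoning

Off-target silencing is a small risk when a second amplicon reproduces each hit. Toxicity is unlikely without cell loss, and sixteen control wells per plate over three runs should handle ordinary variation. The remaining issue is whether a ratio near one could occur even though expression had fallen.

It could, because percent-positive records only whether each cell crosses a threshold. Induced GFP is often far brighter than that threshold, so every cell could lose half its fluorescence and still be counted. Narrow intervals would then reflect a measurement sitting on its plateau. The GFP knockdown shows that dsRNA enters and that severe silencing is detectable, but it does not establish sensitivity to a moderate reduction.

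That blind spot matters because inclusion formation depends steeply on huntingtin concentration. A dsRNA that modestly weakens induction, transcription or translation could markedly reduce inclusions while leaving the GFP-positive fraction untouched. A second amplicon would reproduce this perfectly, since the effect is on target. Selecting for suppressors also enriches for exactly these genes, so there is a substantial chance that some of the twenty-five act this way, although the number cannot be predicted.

Measuring intensity per cell would close that gap, but could the ratio still mislead through its denominator?

Every value is divided by LacZ, so reading one as "no effect" assumes that LacZ dsRNA does nothing. The design never tests this. Having at most one predicted off-target still allows the control to silence a fly gene. If that lowers reporter expression, suppressors that lower it equally will give ratios of one on either readout. Sixteen wells of the same reagent would only measure the wrong baseline precisely, and the second amplicons validate the hits while saying nothing about the control. Whether this LacZ is biased is unknown, but any bias would affect all twenty-five entries.

The fly order should therefore wait for a small comparison, repeated in three independent runs. Induce untreated cells, LacZ-treated cells and cells given the same dose of an unrelated dsRNA with no 19-nucleotide host matches, and read both intensity and percent positive. If all three agree, the baseline stands, and hits with preserved intensity earn your wording. If LacZ alone is low, replace it and retest the suppressors in the reporter and inclusion lines before choosing stocks.

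For now, the table can say "reduce inclusions, with a GFP-positive fraction indistinguishable from LacZ dsRNA, whose neutrality is untested."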